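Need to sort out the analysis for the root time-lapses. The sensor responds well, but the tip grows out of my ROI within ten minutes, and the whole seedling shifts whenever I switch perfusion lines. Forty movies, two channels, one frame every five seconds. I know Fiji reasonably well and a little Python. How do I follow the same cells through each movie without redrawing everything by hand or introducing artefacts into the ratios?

Register each movie on the cells you want, applying identical shifts to both channels so that the ratios are preserved.

In Fiji, subtract each channel's background, then run Correct 3D Drift on the two-channel hyperstack, using the brighter channel and an ROI around your cells. Leave subpixel correction off to avoid interpolation. Draw measurement ROIs once and divide mean acceptor by mean donor, excluding saturated pixels and frames blurred by perfusion switches.

Elongating cells will still outgrow fixed ROIs. For those, redraw every twentieth frame or so and use Interpolate ROIs, or try TrackMate with Cellpose if outlines are clear.

Test three movies, checking that the ratio doesn't jump with movement, then batch the rest with a macro. Save the shifts too, since they give you approximate growth rates.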